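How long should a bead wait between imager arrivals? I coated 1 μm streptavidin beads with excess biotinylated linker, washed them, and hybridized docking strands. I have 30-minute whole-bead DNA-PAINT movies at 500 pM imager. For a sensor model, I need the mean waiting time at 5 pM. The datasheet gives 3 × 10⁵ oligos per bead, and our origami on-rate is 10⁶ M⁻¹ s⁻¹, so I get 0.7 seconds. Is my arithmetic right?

The arithmetic is right, but the wait could be a thousand times longer. Beads prepared this way can offer imagers only hundreds of sites. The evidence covers one bead product and the cause is untested, so take the number from your movies.

Locate beads by autofluorescence, isolate their localization clouds with DBSCAN, and drop misshapen ones. Merge consecutive-frame localizations into events, splitting groups farther apart than the mean lateral uncertainty. Simulate beads with various site numbers N, using your concentration, duration, on-rate and off-rate. Then read off the N that reproduces each bead's event count E. This accounts for both missed and revisited sites. Here k_on × c × t is 0.9, so N should be near E/0.9.

Check that half the movie and a second concentration give the same N, and that noncomplementary beads give far fewer events.

Your waiting time is 1/(k_on × c × N), using the same on-rate as in the simulation. If N were 300, you would wait about 11 minutes at 5 pM.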